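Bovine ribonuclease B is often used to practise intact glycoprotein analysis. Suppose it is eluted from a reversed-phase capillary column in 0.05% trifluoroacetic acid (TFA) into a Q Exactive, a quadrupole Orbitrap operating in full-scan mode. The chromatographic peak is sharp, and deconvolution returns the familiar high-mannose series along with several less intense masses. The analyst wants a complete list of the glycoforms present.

Before assigning these masses, repeat the run with All Ion Fragmentation (AIF) at its lowest energy. TFA clings to proteins, dividing each glycoform's signal among satellites at m/z offsets of n × 113.993/z, where n is 1 to 3 and z is the charge.

In-source collision-induced dissociation seems the natural remedy, but on Exactive-type instruments even 100 V can leave adducts unchanged. AIF acts in the nitrogen-filled collision cell, on a different energy scale, and can reduce them from roughly a third to a few percent. The evidence is narrow, and source activation works on some setups, so measure adducted-to-unadducted ratios in triplicate with each setting on and off.

Halving TFA or blending it with difluoroacetic acid (DFA) still leaves adducts. If you can spare some resolution, replace it entirely with 0.05% DFA and keep AIF on, which can nearly eliminate them.

List only glycoforms with clean isotope patterns above a fixed threshold in all three runs. Confirm that AIF has not increased sialic acid loss (291.095 Da) in any sialylated sample, and treat compositions as proposals.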